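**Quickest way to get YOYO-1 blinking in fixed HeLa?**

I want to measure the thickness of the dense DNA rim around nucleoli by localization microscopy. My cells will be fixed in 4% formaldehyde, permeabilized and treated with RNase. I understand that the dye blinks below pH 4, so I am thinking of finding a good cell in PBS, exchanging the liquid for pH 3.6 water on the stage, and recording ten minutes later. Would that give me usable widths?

**Best answer**

Those ten minutes would cost you about 40% of the nuclear volume, even in fixed cells. Distances would read too short and densities too high. Nuclei distort much less when the pH falls over hours, so let an enzyme make the acid on the slide.

Stain with 12 nM YOYO-1 for 45–60 minutes and wash. Seal the cells in PBS with 0.5 mg/ml glucose oxidase, 40 µg/ml catalase and 10% (w/v) glucose. Mix it just before use, since an old batch is already sour enough to distort them. Wait three to five hours while a duplicate preparation shows the pH approaching 3.7. Illuminate near 490 nm at 1–2 kW/cm², and record when flashes become isolated.

You should also get dense localizations, whereas direct acid gives high background, sparse flashes and fast bleaching. Oxygen removal by the enzyme could account for that difference.

Preservation is established at confocal resolution, so very fine rim detail could still be altered. Drop the on-stage exchange and mount your cells three to five hours before your booking.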